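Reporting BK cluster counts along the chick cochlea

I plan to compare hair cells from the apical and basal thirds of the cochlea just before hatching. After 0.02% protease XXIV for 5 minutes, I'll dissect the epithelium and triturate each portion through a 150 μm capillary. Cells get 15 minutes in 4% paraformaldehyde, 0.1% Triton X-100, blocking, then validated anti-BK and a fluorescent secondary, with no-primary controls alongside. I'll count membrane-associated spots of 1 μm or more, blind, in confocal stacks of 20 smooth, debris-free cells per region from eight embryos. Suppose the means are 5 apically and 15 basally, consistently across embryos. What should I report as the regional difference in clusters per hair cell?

The count depends on the spots belonging to the hair cell, so it is worth considering whether nerve terminals carrying their own BK could have stayed attached. No-primary controls would not reveal that, because the staining would be specific. To create this difference, though, terminals would have to contribute about ten extra micrometre-sized spots to the average basal cell. Protease treatment and trituration remove most terminals, and remnants large enough to supply that much signal would show as blebs or adherent material, which the selection of smooth, debris-free cells excludes. An occasional missed fragment could add a spot, but would not turn 5 into 15.

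Both regions are processed alike and counted blind, and the difference holds across embryos. Calculate its confidence interval from the eight paired embryo means, since the embryo is the independent unit. Report that, just before hatching, basal hair cells have about 10 more BK clusters of at least 1 μm per cell than apical hair cells, 15 versus 5, a threefold difference.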